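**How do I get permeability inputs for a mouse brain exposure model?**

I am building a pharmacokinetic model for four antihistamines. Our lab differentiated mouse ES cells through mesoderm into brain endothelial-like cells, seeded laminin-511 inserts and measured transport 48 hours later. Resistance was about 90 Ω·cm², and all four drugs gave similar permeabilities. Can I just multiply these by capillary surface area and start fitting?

**Best answer:** Repeat the measurement before fitting anything. At 48 hours this mouse barrier is unfinished, although many human iPSC barriers peak then. Leakage may be hiding differences between your drugs, and your model would overpredict their entry rates.

Reseed at 1 × 10⁶ cells/cm² on 80 µg/mL collagen IV plus 20 µg/mL fibronectin, which should roughly double the mature resistance compared with your laminin. Give fresh medium containing 10 µM retinoic acid every day. Follow (resistance − blank) × area until it stops climbing, usually at 350–400 Ω·cm² after a week. Aim for day 7 or 8, adjusting within days 5–10, and require at least 300 Ω·cm².

Obtain Papp by dividing receiver accumulation rate by area and starting concentration. The value your model needs is Pe, from 1/Pe = 1/Papp − 1/Pblank, where Pblank belongs to a cell-free insert.

Since the threshold derives from antibodies, check leakage with fluorescein, expecting about 2 × 10⁻⁵ cm/min. This guidance rests on one line, so trust your own resistance curve, and check predictions against mouse data.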